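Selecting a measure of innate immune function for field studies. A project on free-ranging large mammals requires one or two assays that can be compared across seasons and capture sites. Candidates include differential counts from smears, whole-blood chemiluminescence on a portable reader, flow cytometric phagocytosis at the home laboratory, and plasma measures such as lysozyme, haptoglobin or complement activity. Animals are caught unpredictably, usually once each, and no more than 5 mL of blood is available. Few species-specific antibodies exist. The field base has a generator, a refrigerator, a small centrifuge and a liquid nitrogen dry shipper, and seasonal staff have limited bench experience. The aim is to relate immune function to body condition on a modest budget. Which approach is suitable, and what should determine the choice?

I would use a complement-dependent bacterial killing assay on frozen plasma, plus smear differentials. Consistency across sites should drive the choice, and freezing lets one person assay everything under the same conditions, without species-specific antibodies.

1. Collect 4 mL into heparin, since EDTA blocks complement, and 0.5 mL into EDTA for two or three air-dried, methanol-fixed smears.
2. Chill the heparin tube, spin within an hour or two, and freeze several 200 microlitre aliquots in the shipper. Store at minus 80 °C and thaw only once.
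3. Pilot plasma dilutions against a laboratory E. coli strain to find about 50% killing, with a heat-inactivated control (56 °C, 30 minutes).
4. Randomise seasons and sites across plates, with pooled plasma on each.

Record pursuit time, drugs and time to bleeding and freezing, because capture stress shifts results, especially differentials.

Haemolytic complement activity is a good substitute if you lack culture facilities. Colorimetric haptoglobin is the best addition, since it flags inflammation that could confound the relationship with condition, although haemolysis interferes. Lysozyme is cheap but very low in some ruminants.

Choose chemiluminescence if phagocyte function is the central question and trained staff can run fresh blood at a fixed time and temperature. Flow phagocytosis is only suitable if samples reliably reach the laboratory within hours. Cattle neutrophils enter apoptosis even in refrigerated blood, so isolation should start within about three hours. Your species and assay may differ, so compare paired tubes processed immediately and after your longest delay.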